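When does a mutant exaggerate?

One example is a protein tail that binds 14-3-3 adaptors only when phosphorylated. Removing its last residue weakens the contact moderately, but also reduces phosphorylation. In cells the two defects combine, and look like a complete failure to bind.

Another is a BRAF kinase variant designed to keep two copies of the enzyme apart. Some inhibitors also occupy it less well. If their effect fades in the variant, separation of the copies may be blamed for what is partly underdosing.

Both mutants inflate one function's importance by quietly damaging another. Keep them in mind for requests like this one.

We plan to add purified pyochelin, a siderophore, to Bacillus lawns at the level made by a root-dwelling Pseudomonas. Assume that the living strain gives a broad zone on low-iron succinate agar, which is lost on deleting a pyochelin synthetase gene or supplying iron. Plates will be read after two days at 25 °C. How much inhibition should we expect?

Expecting the full zone assumes that the intervention removed just one thing, whereas shared components often fail several users at once. Pyochelin is the intended loss, like affinity or pairing above. A second antibiotic would be the incidental one, like phosphorylation or drug occupancy, and pure pyochelin would then fall short.

This remains a suspicion for pyochelin. In P. putida, however, blocking synthesis of the siderophore pyoverdine can remove a separate inhibitor. Since deletion and iron act on one pathway, they show only that the pathway matters. Leave the prediction open and proceed as follows.

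1. Confirm purity by HPLC, and test doses bracketing the producer's level on the original agar, with added-iron and solvent controls.
2. Measure siderophore and activity from several low-iron media, comparing extracts on one agar.
3. Fractionate parent and mutant cultures, and assay every fraction.
4. Name pyochelin only if realistic doses reproduce the inhibition and the activity stays with it.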